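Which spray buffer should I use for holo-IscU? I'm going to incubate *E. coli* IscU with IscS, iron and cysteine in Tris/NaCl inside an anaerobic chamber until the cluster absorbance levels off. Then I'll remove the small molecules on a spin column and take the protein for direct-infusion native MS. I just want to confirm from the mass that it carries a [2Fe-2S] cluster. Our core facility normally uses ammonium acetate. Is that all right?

Yes, use ammonium acetate. The time to worry is when you want to watch IscS build the cluster in the very solution you are infusing. Ammonium acetate inhibits that assembly reaction, so working proteins can appear inactive.

Your cluster will be made in Tris/NaCl before the protein ever meets the spray buffer. All the acetate has to do is carry the finished product into the instrument, and it works well for that. You don't need formate or a comparison of reaction buffers.

Equilibrate the spin column inside the chamber with oxygen-free 250 mM ammonium acetate, pH 8. Exchange the sample, repeating the step if sodium adducts obscure the peaks, and move it to the source in a gas-tight syringe. Loosely bound iron may come off during exchange, but your question is about the assembled cluster. Spray promptly with mild source settings, run apo-IscU as a reference, and look for a shift of roughly 175 Da, corresponding to two irons and two sulfurs. Go ahead with the facility's usual buffer.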